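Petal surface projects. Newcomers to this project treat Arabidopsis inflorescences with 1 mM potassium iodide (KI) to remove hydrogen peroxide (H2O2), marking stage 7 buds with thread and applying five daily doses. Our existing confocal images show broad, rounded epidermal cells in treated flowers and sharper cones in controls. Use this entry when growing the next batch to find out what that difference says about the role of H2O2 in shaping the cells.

1. Plan to measure superoxide as well as H2O2. Although H2O2 forms downstream, removing it repeatedly with KI can raise the superoxide signal in mature petals. Staining only for H2O2 would miss this and invite the wrong conclusion.
2. Treat mock, KI and 5 mM n-propyl gallate groups together. Propyl gallate scavenges superoxide, so it checks that the superoxide stain responds.
3. Harvest at stage 14, when both signals normally peak. H2O2 is barely detectable before about stage 10.
4. Split each group's sibling petals between two dyes so that the material is comparable. Make both in 50 mM phosphate buffer, pH 7.4.
5. For superoxide, use 40 µM dihydroethidium (DHE) for 30 minutes, with 514 nm excitation and 520–600 nm collection.
6. For H2O2, use 10 µM CM-H2DCFDA for 30 minutes, then wash three times in buffer to remove excess dye. Use 488 nm excitation and 500–570 nm collection.
7. Adjust DHE gain on KI petals, which may saturate at mock settings. Adjust CM-H2DCFDA gain on mock. Inspect the other groups, then lock both.
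8. Image the middle of the adaxial blade, because flat basal cells lack the developmental rise.
9. For each dye, calculate (treated − background)/(mock − background). Expect KI to score above one with DHE and below one with CM-H2DCFDA. Propyl gallate should lower DHE. These are relative indicators, since neither dye is perfectly specific.
10. Verify the direction and size at your dose and schedule. Support for the rise comes only from images, other labs have mixed results, and other tissues or scavengers may behave differently.
11. If both signals change, report both, because either could explain the rounding. Superoxide has not been shown to cause it. An untested follow-up is to titrate propyl gallate into KI until DHE matches mock and then reassess shape. Avoid overshooting, because superoxide scavenging itself widens tips.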